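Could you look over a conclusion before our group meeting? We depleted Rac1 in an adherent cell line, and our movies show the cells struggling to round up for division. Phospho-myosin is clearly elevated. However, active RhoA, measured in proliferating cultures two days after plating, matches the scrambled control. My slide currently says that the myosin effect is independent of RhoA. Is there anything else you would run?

A growing culture contains relatively few G2 cells, so RhoA activation restricted to that phase barely moves the total. Rac1 loss can act this way, so hold that conclusion.

Assay both lines three ways: asynchronous, at G1/S after double thymidine, and in G2 after about 9 µM RO-3306 for 16–20 hours. Verify enrichment by DNA content, harvest before anything enters mitosis, and compare knockdown against control within each condition, especially G2. This pattern is not established across cell types, so also test ROCK inhibitor rescue in your ordinary movies.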